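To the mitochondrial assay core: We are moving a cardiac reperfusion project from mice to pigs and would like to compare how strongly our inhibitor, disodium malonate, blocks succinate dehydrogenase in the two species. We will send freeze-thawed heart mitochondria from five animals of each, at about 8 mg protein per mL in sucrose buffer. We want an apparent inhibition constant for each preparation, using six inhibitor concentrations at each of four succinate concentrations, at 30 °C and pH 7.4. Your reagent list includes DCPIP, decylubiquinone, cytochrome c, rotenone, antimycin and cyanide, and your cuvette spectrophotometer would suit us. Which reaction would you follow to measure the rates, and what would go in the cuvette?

Malonate competes with succinate at the catalytic site, so the measured rate should reflect complex II as directly as possible. Following cytochrome c would bring in complex III and the endogenous quinone pool, which could mask inhibition differently in mouse and pig. Reduction of DCPIP through decylubiquinone avoids that dependence.

Freeze-thawing should leave the membranes leaky enough that dicarboxylate transport is unimportant. Sucrose will be greatly diluted, and sodium from the inhibitor should be negligible beside the buffer. Heart mitochondria at 8 mg per mL should provide ample activity.

The routine recipe, however, is designed to measure maximal activity. It preincubates the sample in saturating succinate to displace bound oxaloacetate, then leaves that succinate in the cuvette. Here succinate must vary, and activating at each test concentration could leave different fractions of enzyme active, distorting the fit. Activating the concentrated stock and then diluting it avoids this. With 10 mM succinate in the stock, a 400-fold dilution carries over at most 25 µM, which can be included in the calculation.

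I would follow decylubiquinone-mediated DCPIP reduction at 600 nm and 30 °C. Each 1 mL cuvette would contain 25 mM potassium phosphate at pH 7.4, 1 mg fatty-acid-free albumin, 60 µM DCPIP, 50 µM decylubiquinone, 2 µM rotenone, 2 µM antimycin and 0.3 mM cyanide. Succinate would be 0.2, 0.6, 2 or 6 mM including carryover, and malonate would be 0, 5, 20, 80, 300 or 1,000 µM. I would start with about 20 µg of mitochondria, activated for twenty minutes at 30 °C with succinate and the three respiratory blockers, and fit the early steady rates globally to competitive inhibition for each animal. My two checks would be a saturating-malonate blank and a pilot confirming linearity with time and protein in both species. I am confident in the reaction, and moderately sure that these concentrations will bracket both apparent constants.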